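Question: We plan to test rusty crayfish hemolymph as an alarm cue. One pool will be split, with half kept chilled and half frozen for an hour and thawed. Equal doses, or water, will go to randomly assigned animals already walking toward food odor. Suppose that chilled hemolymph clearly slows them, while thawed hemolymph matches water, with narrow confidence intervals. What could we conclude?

Model answer: One might worry that the animals were too still to slow down, but all are walking beforehand.

Blaming a processing step for a vanished signal calls for care, since the detectable part of a sample is often tougher than the rest. Northern crayfish wound rinse can withstand about a month frozen, sparing daily donors, although labs' results vary and each preparation needs checking.

That mistake, however, requires the loss to be assumed. Here the check is built in: the same pool works when unfrozen, so neither poor donors nor unresponsive animals explain the failure. Conclude that this freezing and thawing removes detectable activity at this dose, and use fresh hemolymph for these trials.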